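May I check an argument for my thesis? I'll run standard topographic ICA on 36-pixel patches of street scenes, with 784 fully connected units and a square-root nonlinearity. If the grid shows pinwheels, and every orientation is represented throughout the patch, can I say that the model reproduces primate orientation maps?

Your argument joins order measured in one space to completeness measured in another. Both can hold while the correspondence between those spaces is scrambled, since thorough mixing also puts a little of everything everywhere.

Your pinwheels would come from grouping by correlated energy, and your coverage could come from distant groups overlapping in the image. You would be claiming success on two observations that a salt-and-pepper arrangement in visual space can satisfy.

Topographic ICA lacks the smooth global retinotopy needed to read its grid as cortex, so test position and orientation together. Map the well-fitted units at their receptive-field centers. With four to six orientation classes, compare each class's divergence from a regular lattice with 10,000 random placements. Expect values below the random mean. Any in the bottom 5% mean that similar orientations are spread more evenly than chance, which you should report as the opposite of clustering.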